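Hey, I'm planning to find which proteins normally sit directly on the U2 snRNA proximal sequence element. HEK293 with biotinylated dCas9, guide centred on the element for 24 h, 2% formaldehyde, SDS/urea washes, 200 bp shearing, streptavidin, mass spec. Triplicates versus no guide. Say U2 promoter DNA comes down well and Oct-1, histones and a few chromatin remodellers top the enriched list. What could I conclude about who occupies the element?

The obvious reading is that Oct-1, histones and remodellers occupy the proximal sequence element, since the right DNA came down and they beat the no-guide control.

But your guide puts dCas9 on the very bases you're asking about. The element is only about 20 bp long, and dCas9 covers at least that much, unwinds it and stays bound for a long time. Its normal occupant, SNAPc, cannot bind the same stretch simultaneously. Some U2 copies may remain free of dCas9 and work normally, but those aren't the ones you select for. Over 24 hours, the blocked copies could also lose their initiation machinery and change their chromatin. Good DNA recovery doesn't rule this out, and the no-guide control can't reveal it.

Your list fits that picture. Oct-1 binds the distal element roughly 150–200 bp upstream, and a nucleosome normally lies between the two elements. With 200 bp fragments and heavy crosslinking, both can come down as neighbours. The remodellers could be normal neighbours or a response to the obstruction.

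I'd move to several flanking guides that avoid both elements, check that nascent U2 transcription is preserved, and compare SNAPc ChIP with and without each guide. Showing direct contact would then take footprinting or binding assays with a mutated element.

As designed, the experiment identifies proteins near a dCas9-blocked U2 promoter. It cannot tell you who normally occupies the element, and missing SNAPc would be no evidence against it.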